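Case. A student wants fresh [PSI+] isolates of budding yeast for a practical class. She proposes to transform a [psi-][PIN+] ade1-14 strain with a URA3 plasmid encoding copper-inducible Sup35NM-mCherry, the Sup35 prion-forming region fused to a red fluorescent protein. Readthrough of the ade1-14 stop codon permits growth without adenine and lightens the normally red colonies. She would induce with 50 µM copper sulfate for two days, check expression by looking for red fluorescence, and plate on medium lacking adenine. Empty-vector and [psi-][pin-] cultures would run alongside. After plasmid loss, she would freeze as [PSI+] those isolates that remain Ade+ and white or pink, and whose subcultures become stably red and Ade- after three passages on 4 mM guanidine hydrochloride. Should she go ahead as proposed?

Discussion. The question is whether anything other than [PSI+] could pass every step and reach the freezer. Growth without adenine is weak evidence alone, since ade1-14 revertants, suppressor tRNAs and mutations in SUP35 or SUP45 can all give pale Ade+ colonies. Those changes are chromosomal, however, and would persist after guanidine. It is established yeast biology that millimolar guanidine inhibits Hsp104, which [PSI+] needs to propagate, so the requirement for stably red, Ade- subcultures removes these mutants.

Excess Sup35NM might instead sequester native Sup35 and cause readthrough without establishing a heritable prion. That explanation depends on continued expression, and the isolates are scored after plasmid loss, so it also falls away.

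Guanidine can generate respiratory-deficient petites, which alter colony colour. Petites tend to lose the red pigment, though, so they would make a true isolate look uncured and could at worst cost a candidate. Mutations earlier in the adenine pathway also whiten colonies, but leave them Ade-, and so fail the selection.

Red fluorescence could mislead, because the pigment accumulated by ade1 cells is itself fluorescent and may appear in the mCherry channel. The empty-vector culture would reveal that background. More importantly, fluorescence is only an expression check, and no isolate is accepted because of it. Even if induction failed unnoticed, the consequence would be a low yield, and any rare spontaneous isolate passing the final tests would still serve the class.

Poor yield itself seems unlikely. The strain carries [PIN+], which supports efficient induction, and the copper dose and duration are conventional. The empty-vector and [pin-] cultures will show whether colonies arise with the expected dependence on overexpression and [PIN+]. Another curable prion causing readthrough is conceivable, but remote after specifically overproducing the Sup35 prion domain. Curing is done on subcultures, so the frozen stocks keep their prion.

No plausible impostor is both independent of the plasmid and stably cured by guidanine, and confidence in the resulting isolates is high. She should go ahead as proposed.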